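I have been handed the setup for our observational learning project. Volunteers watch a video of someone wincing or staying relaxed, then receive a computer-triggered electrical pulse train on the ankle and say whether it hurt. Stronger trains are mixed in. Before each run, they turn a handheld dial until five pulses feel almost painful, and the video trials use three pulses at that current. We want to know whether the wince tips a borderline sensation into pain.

I should expect those three pulses to hurt most of the time. A level people set themselves can feel considerably worse when imposed, enough to outweigh both the cautious setting and the shorter train. Redialling every run won't cure this, and ratings may rise even as people choose more current.

I'll pilot the actual video sequence, strong trains included, aiming for about half painful reports across videos. If there are more, I'll try two pulses or a lower dial target. Neither fix is proven, so I'll pilot again, logging ratings beside currents.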